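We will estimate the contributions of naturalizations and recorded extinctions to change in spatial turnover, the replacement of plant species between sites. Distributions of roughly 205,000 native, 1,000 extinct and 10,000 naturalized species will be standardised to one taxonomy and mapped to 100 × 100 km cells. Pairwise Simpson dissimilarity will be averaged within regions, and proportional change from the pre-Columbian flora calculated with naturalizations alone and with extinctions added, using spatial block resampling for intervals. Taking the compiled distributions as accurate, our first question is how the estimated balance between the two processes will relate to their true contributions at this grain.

I first ask whether choosing Simpson dissimilarity could decide the balance. It divides the smaller number of unshared species by the richness of the poorer cell, so it ignores differences that are purely nested. Sørensen or Jaccard could give different numbers, especially where naturalizations inflate richness unevenly. But the stated target is species replacement, which is what Simpson isolates. Disagreement with those indices would reflect a different question, and would not show bias here.

Next I consider the order of calculation. Adding extinctions after naturalizations assigns any interaction to extinctions, because the index is nonlinear. To reverse the balance, that interaction would have to rival the gap between the two effects. Extinct species are only about 0.5% of the native pool and mostly had small ranges, while naturalized species are ten times as numerous and often occupy many cells. As a rough estimate, added occurrences should outnumber lost ones a hundredfold or more. Order could matter on a few heavily altered islands, and an extinction-only run would show that, but it is unlikely to change the overall result.

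Finally, unrecorded extinctions and local losses of surviving species are absent. That would matter for a claim about all plant losses, but the question concerns recorded extinctions, with the distributions taken as accurate. The calculation then directly measures what those additions and removals do to turnover.

So I expect the estimated balance to track the true contributions of these two processes closely at 100 × 100 km. Naturalizations should dominate, probably lowering turnover in most regions, though patchy introductions can raise it in some. Recorded extinctions should add a small change concentrated where endemics were lost, and that asymmetry would be real at this grain.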